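A mixture whose reactive parts have not been separated keeps changing, so that what was put in dwindles and what it becomes accumulates.

The inhibitor lomitapide provides one example. Left with crude cell membranes before an enzyme assay, it can lose its effect altogether, possibly because other enzymes in the membranes destroy it. The drug then seems weaker than it is.

Likewise, Medicago roots given a long chitin fragment cut it into shorter, less stimulating pieces within minutes, and so appear less sensitive than they are. In both cases, contact time helps decide what is actually measured.

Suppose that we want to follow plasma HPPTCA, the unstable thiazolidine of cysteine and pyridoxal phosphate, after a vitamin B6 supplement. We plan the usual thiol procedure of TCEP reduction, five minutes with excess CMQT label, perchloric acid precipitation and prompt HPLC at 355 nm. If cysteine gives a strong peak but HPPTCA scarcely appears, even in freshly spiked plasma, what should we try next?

The extract also has a contact time, because CMQT remains with the analyte after precipitation. The two examples might suggest working faster and colder. Those assays need the starting compound, however, while this one detects a product, which haste would leave scarce. HPPTCA is in fact labelled only slowly, after acidification, probably because acid must first open the ring that holds its sulfur. A prompt injection could wrongly suggest that the supplement produces none.

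Try waiting. Keep acidified samples and calibrators at room temperature for five hours before centrifuging, and neither neutralize them nor strip out the CMQT. Inject one preparation hourly and again the following day. HPPTCA should rise and level off while cysteine stays almost constant. Schedule all measurements on that plateau, which lasts at least 48 hours.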